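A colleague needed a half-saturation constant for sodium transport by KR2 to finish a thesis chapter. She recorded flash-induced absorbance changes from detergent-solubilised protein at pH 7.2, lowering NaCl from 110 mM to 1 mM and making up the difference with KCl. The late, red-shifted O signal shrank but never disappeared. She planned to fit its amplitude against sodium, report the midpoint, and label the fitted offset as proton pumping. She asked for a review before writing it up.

The fit should wait, because potassium rose as sodium fell. KR2 pumps potassium weakly, and about 100 mM gives a small O signal that 1 mM sodium alone barely produces at neutral pH. Her offset may therefore be potassium, and her midpoint may be distorted. O amplitude can also change without transport changing, so neither a small O nor a missing one establishes proton pumping. She should proceed as follows.

1. Repeat the series with N-methyl-D-glucamine (NMG), a bulky cation that is not transported, in place of potassium. This change matters most.
2. Compare 110 mM sodium, 1 mM sodium plus NMG, and 1 mM sodium plus potassium at equal pH and ionic strength. Assign the last buffer's excess over the NMG baseline to potassium, and verify this by titrating potassium at fixed sodium.
3. Measure transport by whole-cell voltage clamp, varying the intracellular solution, since that side feeds an outward pump. If currents are tiny, add trafficking signals at both termini.
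4. Fit the light-off decay with two exponentials and combine their amplitudes and time constants as τ = (A₁τ₁ + A₂τ₂)/(A₁ + A₂). Below saturation, more substrate should shorten τ and raise the stationary current. Take the transport midpoint from that current.
5. Vary intracellular pH from 6 to 9 at low sodium, with a known proton pump as a positive control. Expect KR2's stationary current to stay level. Current lost at acidic external pH without slower kinetics may reflect inactivation.
6. Compare spectra with flash-induced currents at matching sodium and pH. Weight each decay component by its charge, Aτ, because a faint, slow component can carry about half the total.

Results are mixed between laboratories, so she should check the potassium effect in her own preparation, where matched ionic strength will help exclude a general salt effect. The chapter should also note that residual sodium may matter at alkaline pH and that proton transport with very high affinity remains possible.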